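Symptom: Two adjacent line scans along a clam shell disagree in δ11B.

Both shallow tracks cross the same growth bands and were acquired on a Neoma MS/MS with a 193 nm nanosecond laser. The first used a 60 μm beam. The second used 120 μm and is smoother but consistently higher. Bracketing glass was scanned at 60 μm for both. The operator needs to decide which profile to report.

Likely cause: The second beam was wider than the glass beam. This pushes carbonate δ11B upwards on this instrument, in transects as well as spots, contrary to the drop expected from plasma loading.

Remedy: Report the 60 μm profile, provided secondary standards read correctly. For more signal, widen both beams together, keeping them within 10 μm and other laser settings identical, then recheck accuracy. Match widths even when shell and glass lose mass at different rates. Avoid applying a fixed offset, because the rise is sparsely documented and depends on material and ablation mode.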